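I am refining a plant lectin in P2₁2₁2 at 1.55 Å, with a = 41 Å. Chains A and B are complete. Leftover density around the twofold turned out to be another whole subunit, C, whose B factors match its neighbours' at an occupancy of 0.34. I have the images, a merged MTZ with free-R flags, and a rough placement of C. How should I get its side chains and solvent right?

Chain C shares its space with its twofold mate, so you have two superimposed images at one-third strength. Contouring lower shows more of both and invites wrong assignments. Rebuild it in an artificial ordered cell that averages to your crystal.

1. Rule out twinning and incorrect symmetry, and search the images for superlattice spots. Any of these needs different treatment.

2. Find the smallest clash-free arrangement. Try tripling a to 123 Å, with successive sites holding C, its mate and nothing. Confirm that the P2₁2₁2 operators reproduce this pattern.

3. Add copies of A and B shifted by 41 and 82 Å along a. Place C once, where it avoids its mates. Give everything full occupancy.

4. Transform the merged data to (3h, k, l) in REINDEX. Completeness will drop to a third.

5. Give every supercell reflection a free-R flag, measured or not, retaining the old assignments. The method depends on this step. REFMAC5 now substitutes calculated structure factors for the missing 2mFo−DFc terms, which separates C from its mate. Without those terms, the map still shows the overlap.

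6. In Coot, correct C and one copy each of A and B, and add waters and ions. A contour of 1.5σ resembles your former 0.5σ. Difference peaks still repeat every 41 Å, so assign them by chemistry and contacts.

7. Every round, regenerate the shifted copies, refine with NCS restraints, and validate geometry and rotamers. You have gained no observations, so built atoms will look too convincing and unbuilt features too faint.

8. Collapse to the 41 Å cell and remove the duplicates. Leave A and B fully occupied, and set C and its solvent to 0.33. Run REFMAC5 once against the original data.

9. Inspect R-free and the difference map, since the method's benefit has not been quantified. Deposit this model, describe the disorder, and supply the supercell coordinates and map coefficients as supporting material.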